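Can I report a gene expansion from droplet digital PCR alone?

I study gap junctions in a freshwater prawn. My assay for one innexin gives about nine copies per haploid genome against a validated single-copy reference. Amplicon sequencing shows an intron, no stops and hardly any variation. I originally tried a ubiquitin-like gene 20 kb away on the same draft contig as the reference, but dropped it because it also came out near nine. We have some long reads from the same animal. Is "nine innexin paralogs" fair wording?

Your discarded reference is the clue. Two unrelated genes 20 kb apart, both at nine copies, suggest that a much larger unit is repeated. One candidate is an endogenous DNA virus, since these can carry host-like genes with introns and intact frames. Digital PCR counts targets accurately whatever carries them.

Collect the long reads containing the innexin and align their flanks. Build a consensus and extend it both ways until the loci diverge, aiming for three supporting loci throughout and allowing hundreds of kilobases. Search it for viral polymerase, capsid and envelope genes with protein profiles, as identity can be under 30%.

Next, map it to an assembly that resolves the copies. Divide total nonoverlapping matched length by consensus length, and cross-check against half the number of element-host junctions. Nine complete insertions should give about eighteen junctions. Confirm that each innexin lies inside one.

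If the unit is viral, report those copies as virus-borne and exclude them from the prawn's paralog count. Nobody knows how common this is, so until you have checked, write "about nine genomic copies of unresolved origin."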